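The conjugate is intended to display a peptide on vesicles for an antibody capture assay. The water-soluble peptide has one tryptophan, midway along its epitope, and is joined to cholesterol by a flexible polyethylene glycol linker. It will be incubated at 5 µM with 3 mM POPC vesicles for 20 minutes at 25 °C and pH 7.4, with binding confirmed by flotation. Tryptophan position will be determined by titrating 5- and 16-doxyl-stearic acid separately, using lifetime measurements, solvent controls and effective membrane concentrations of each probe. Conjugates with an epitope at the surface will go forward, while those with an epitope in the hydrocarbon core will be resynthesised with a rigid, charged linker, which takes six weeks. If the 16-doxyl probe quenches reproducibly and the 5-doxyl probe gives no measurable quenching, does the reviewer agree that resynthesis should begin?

Unequal partitioning of the two probes could mimic a depth preference, but using effective membrane concentrations accounts for that. Lifetimes are largely insensitive to dilution and inner filter effects, and solvent controls cover the additions. Flotation establishes that the conjugate is on the vesicles. The quenching by 16-doxyl can therefore be accepted as a real encounter with tryptophan.

Where does that encounter happen? The carbon number fixes the label's position along the fatty acid, but only loosely fixes its depth. The 5-doxyl group is held near the interface by the neighbouring carboxylate. The somewhat polar 16-doxyl group sits near a mobile chain end, which can bend back to the surface. It may therefore meet a tethered peptide that never enters the core.

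The complete absence of 5-doxyl quenching matters here. Nitroxides quench over distances approaching a nanometre, and the probes' depth distributions overlap in fluid POPC. A buried tryptophan should be quenched more by the deep probe, but still appreciably by the shallow one. Burial would also require pulling the middle of a water-soluble peptide, with its polar backbone, into hydrocarbon. A tryptophan lodged among the headgroups fits poorly too, since 5-doxyl should reach it. The remaining possibilities include an exposed epitope contacting the looped chain end, or a 5-doxyl stock that has lost its radical, leaving no depth comparison at all.

In either case, the decision rule could spend six weeks replacing a usable conjugate. Water accessibility offers a quicker, independent test. Acrylamide should quench an exposed epitope nearly as efficiently as the free peptide, and a buried one much less.

The reviewer does not agree that resynthesis should begin. Burial seems unlikely, although the cause of the pattern remains uncertain. The vesicle-bound conjugate should first be compared with free peptide by acrylamide quenching, and the 5-doxyl stock checked against a known interfacial tryptophan. Resynthesis would be warranted only if the epitope proves strongly shielded from water.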